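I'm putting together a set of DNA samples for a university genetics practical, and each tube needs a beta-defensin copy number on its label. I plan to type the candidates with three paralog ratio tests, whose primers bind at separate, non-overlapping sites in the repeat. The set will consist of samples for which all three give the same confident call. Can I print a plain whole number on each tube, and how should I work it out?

Yes, print the whole number.

The time to qualify a count is when it rests on one primer pair. A variant in a primer site can then stop one copy from amplifying, and the result comes out one too low however often you repeat it. This is established for one pseudogene-based beta-defensin test in Europeans.

Your labels will rest on agreement among three tests with non-overlapping primer sites. A variant that hid a copy from one test would leave it visible to the other two, so that sample would give conflicting calls and would not enter your set. All three are unlikely to miss the same copy.

You can follow the ordinary procedure:

1. Bring the candidate DNAs to a similar concentration, so that they amplify under comparable conditions.
2. Run each test with a no-template control and reference DNAs spanning the expected range, such as 2, 4, 6 and 8 copies.
3. Measure the test and reference peak areas. Rerun any reaction with weak or saturated peaks.
4. Divide the test area by the reference area for each reaction.
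5. For each test separately, fit a calibration line of ratio against known copy number, using the standards from the same run.
6. Convert each candidate's ratio to a copy estimate with that line. For a line with intercept a and slope b, the estimate is (ratio − a)/b.
7. Assign an integer for each test, applying your normal confidence filter.
8. Select the samples with three matching calls, as you planned, and file the individual estimates with the practical's records.

There is no need to send these samples for a further multi-probe assay or to add wording about a possible extra copy. If all three tests call a sample at four, label the tube "4 copies".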